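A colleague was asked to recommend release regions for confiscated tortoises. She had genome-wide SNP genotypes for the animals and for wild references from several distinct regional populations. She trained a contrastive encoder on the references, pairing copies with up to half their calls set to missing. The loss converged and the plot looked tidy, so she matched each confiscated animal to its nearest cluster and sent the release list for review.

The telling detail is that paired copies never disagree at a visible marker. Encoders trained only by masking can misclassify new individuals about four times as often as those trained with allele flips, which here means tortoises sent to the wrong region. Masking more heavily will not repair this. The network may be matching individual fingerprints, although that explanation is untested. The list should wait for retraining.

1. Set aside reference animals from every region.
2. For each view in each batch, draw independent flipping and masking rates uniformly from 0 to 0.99. Keep that range even though it is biologically implausible.
3. Flip markers at the first rate, changing 0 or 2 to 1, and 1 to 0 or 2 with equal chance. Leave these changes unmarked. This is the essential correction.
4. Mask at the second rate, then one-hot encode the three genotypes and missing.
5. Use two convolutional and three dense layers, with three outputs normalized to unit length.
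6. Take other tortoises as negatives. For anchor a, positive p and each negative n, subtract (a+p+2n)/4, then divide all three vectors by the largest resulting length. Minimize log(1 + Σ[exp(a·n − a·p) − exp(−2)]), summing over negatives.
7. Cross flipping and masking maxima of 0, 0.5 and 0.99 over several seeds. Classify the reserved animals by their three nearest training neighbors, treating gaps of about one percentage point as unresolved.
8. Hide shared sets of 20% of markers in groups of reserved animals, and make sure they do not cluster by missingness.
9. Embed the confiscated animals' unaltered genotypes, plot the sphere with an equal-area projection, and rebuild the list using the same neighbor rule.

The evidence for the size of the improvement is narrow, and subtle structure or sparse panels could change it. Confidence in the releases should rest on her own results from step 7.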